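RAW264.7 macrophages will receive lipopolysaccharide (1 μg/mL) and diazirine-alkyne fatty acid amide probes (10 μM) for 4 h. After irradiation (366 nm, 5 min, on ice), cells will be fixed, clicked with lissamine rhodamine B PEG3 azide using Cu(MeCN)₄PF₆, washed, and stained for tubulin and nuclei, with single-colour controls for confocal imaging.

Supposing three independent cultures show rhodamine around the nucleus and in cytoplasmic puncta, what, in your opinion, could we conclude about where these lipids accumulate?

Let's start with how much label we might have. One millilitre of 10 μM probe contains 10 nmol, and a few hundred thousand macrophages occupy roughly 0.3 μL. Even 1% uptake would give about 300 μM inside the cells. If only a few percent of that survived crosslinking and washing, we would retain roughly 10 μM, with more in local concentrations. That is easy to image, so incomplete photolysis in five minutes needn't trouble us.

Could the rhodamine azide stick by itself and draw the same picture? We would typically apply a few to a few tens of micromolar, so a substantial share of that concentration would have to persist through washing to rival the signal. This sulfonated, PEG-linked dye is fairly water-soluble, making a faint background likelier than dominant staining. Single-colour controls measure bleed-through, however, so we should set that background with a probe-free well given the full click reaction.

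Next we set four hours of metabolism against five minutes of irradiation. Lipids can move between membranes within minutes, and macrophages can hydrolyse or oxidise fatty acid amides over hours. The click reaction detects any retained alkyne, and aldehyde fixation leaves much uncrosslinked lipid in place. If, for illustration, 10% of an acyl-tagged probe were recycled into retained lipids while 3% crosslinked to protein, metabolites could be a major part of the image. Their actual share depends on tag position and how much lipid the washes extract. A no-UV sample, with and without solvent extraction, would show what is retained without crosslinking, while LC-MS would show how much probe remains intact.

We could reasonably conclude that the probes enter activated macrophages and that probe-derived material is concentrated around the nucleus and in cytoplasmic puncta at four hours. Dye sticking is unlikely to explain a bright pattern. Endoplasmic reticulum or Golgi, and droplets or vesicles, are plausible locations, but naming them requires organelle markers, and attributing the signal to intact amide requires the chemical check.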